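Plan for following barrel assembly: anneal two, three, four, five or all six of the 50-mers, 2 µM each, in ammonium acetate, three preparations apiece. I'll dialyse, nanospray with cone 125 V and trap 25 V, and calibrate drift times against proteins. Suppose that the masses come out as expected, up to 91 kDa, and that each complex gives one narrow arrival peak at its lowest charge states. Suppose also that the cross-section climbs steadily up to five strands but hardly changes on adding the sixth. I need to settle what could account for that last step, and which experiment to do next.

Going from five strands to six adds 20% to the mass, which at constant shape and density would add roughly 13% to the cross-section. A flat step therefore suggests tighter packing. Your design offers a natural cause: the five-strand complex is open, with unpaired arms, and the sixth strand ties these together and closes the ring.

The cone and trap voltages could unfold the DNA, and the error needn't cancel, since an open pentamer may be more fragile than a hexamer. However, it would have to inflate the pentamer by about a whole strand's contribution while leaving the smaller complexes on a smooth trend. Intact masses and single narrow peaks at the lowest charge states make that unlikely. Low-charge DNA is more prone to compact in the gas phase, so the cross-sections may understate solution dimensions, but uniform collapse would still leave size rising with mass.

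Protein calibrants also differ from DNA in their relation between charge, size and mobility. That can shift absolute values, but neighbouring complexes of similar chemistry should share most of the error. Erasing a 13% step would require an abrupt change in bias, which is improbable provided that the calibrants bracket both species and the plateau holds at matched or adjacent charge states.

Ring closure is the likeliest explanation, although these data alone don't demonstrate a hollow barrel. Next, I would make a hexamer that cannot close, using a sixth strand of the same length with the segment that binds one neighbour replaced by a non-pairing sequence. Run it beside the normal pentamer and hexamer, including at lower voltages. Closure predicts the same approximate mass but a larger cross-section, resuming the upward trend. If both hexamers look alike, use FRET across the seam in solution to see whether gas-phase compaction is hiding the difference.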